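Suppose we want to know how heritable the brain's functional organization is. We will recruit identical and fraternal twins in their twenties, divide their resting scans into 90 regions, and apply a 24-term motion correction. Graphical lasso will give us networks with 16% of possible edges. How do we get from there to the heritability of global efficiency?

Your twin model will inherit whatever is in that efficiency score. With these data, global metrics carry a dependence on head motion at around 5–25% density. If identical twins also move more alike, you could mistake inherited restlessness for inherited topology.

So regress each region on the global mean, then fit the residuals. That loosens the dependence, which giving the mean its own node fails to do. A stiller-looking score needn't be a more faithful one, however. We will therefore present heritability with and without regression, each beside efficiency's correlation with mean framewise displacement.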